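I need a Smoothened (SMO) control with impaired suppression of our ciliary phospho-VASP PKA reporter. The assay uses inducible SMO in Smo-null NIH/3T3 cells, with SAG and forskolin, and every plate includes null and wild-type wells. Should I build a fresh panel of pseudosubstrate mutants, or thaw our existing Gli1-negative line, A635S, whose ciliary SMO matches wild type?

Poor delivery to cilia would normally be my first doubt, but the matched levels remove it.

Reusing this line resembles picking a control for one assay because it fails another. That goes wrong when a mutation spares the readout of interest, leaving the control looking normal. W622A/R632A/R633A can do so, suppressing this reporter without inducing Gli1, for unknown reasons, which is why the two need separate predictions.

Our line, though, is A635S. It was designed to turn the pseudosubstrate into a substrate, and it weakens reporter suppression itself, in these cells with this treatment. I'm not inferring anything from Gli1, so a new panel is unnecessary. I'll thaw it and run the usual 24 hours of SAG and 15 minutes of forskolin. Results differ among labs, and the routine wells will let me check that it reads above wild type, though perhaps below null.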